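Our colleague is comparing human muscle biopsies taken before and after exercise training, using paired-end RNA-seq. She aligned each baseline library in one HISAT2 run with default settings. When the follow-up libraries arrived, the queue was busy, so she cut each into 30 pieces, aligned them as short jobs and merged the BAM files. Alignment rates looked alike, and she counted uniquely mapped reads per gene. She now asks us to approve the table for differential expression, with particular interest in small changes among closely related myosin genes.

Realign the follow-up libraries whole, as the baseline libraries were, and recount before testing any genes.

HISAT2 remembers splice sites from earlier reads, and these appear mainly to give later reads additional placements. A job holding a thirtieth of a library learns fewer sites, so some reads that would have been multimapped pass her uniqueness filter. Expect roughly 2% more unique reads and a tenth fewer secondary alignments. Her similar alignment rates offer no reassurance, because that rate typically moves by less than 0.1 percentage point.

The extra counts fall entirely on the follow-up side and could pass for a training response. Library-size normalization will not remove them if they concentrate in particular genes.

The size of the effect on any one gene is not established, so she should keep the old files and check one library. For unique reads, secondary alignments and each myosin count, she can calculate 100 × (merged − unsplit) / unsplit. The biological comparison should use only the consistently aligned data.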